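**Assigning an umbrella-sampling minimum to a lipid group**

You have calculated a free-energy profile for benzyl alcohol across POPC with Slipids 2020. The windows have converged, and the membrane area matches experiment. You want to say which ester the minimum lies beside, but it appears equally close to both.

Suspect the lipid parameters. This release improves headgroups but distorts upper sn-1 and merges the ester depths while preserving area. Longer windows cannot repair that.

Run alcohol-free bilayers with original and 2020 Slipids. Measured from the center, the ester offset |z(sn-2)| − |z(sn-1)| should be positive beyond block-averaged uncertainty. Compare each chain's per-hydrogen order, S = ⟨3cos²θ − 1⟩/2, with NMR, where θ is the C–H angle to the normal. Splitting above 0.02 at sn-1 C2 or C3 signals trouble.

Expect to choose the original. Consequences for solutes are unestablished, so repeat the windows around the minimum and compare.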